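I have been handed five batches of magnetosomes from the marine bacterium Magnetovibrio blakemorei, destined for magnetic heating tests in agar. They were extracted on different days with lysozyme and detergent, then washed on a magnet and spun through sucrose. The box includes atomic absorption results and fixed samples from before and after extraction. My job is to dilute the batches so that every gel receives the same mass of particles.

Diluting to equal iron would work if all the iron were in released particles. But any cell that resisted the enzyme is still magnetic, and could have come through the washes and the sucrose. It would bring its trapped crystals plus all the other iron that an opened cell loses. My worst-lysed batch could look rich and end up supplying the fewest free particles.

So I first need the unlysed fraction, u, for each batch. I will add a permeant DNA stain to the fixed samples, count cells, and divide the count after extraction by the count before, allowing for dilution.

The reading exceeds free magnetosome iron by a factor of 1 + k × u / [f × (1 − u)], where k is recovery of cells relative to free particles and f is the fraction of cell iron in magnetite. I will try k from 0 to 1 and f from 0.25 to 0.45. That range for f is provisional, since this organism and its growth conditions may differ. With equal recovery, 90% lysis means an excess of roughly 25–45%, which would spoil my matching. I cannot treat gaps within each batch's range as real differences in particle content.

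Next I will look for whole cells by electron microscopy, covering many fields at low magnification. Batches containing them get disrupted, purified and assayed afresh. Cold, pulsed sonication should give the fullest release, although I lean toward homogenization to preserve chains. I will treat all five alike and recount afterward.

These bias estimates are only calculations, so I will test them before blaming cells. One aliquot gets thorough disruption and rewashing, while its partner gets rewashing alone. If the first loses more iron as its cells disappear, carryover is likely. Nano-flow cytometry would help little, because it counts a chain once and misses large clumps.

When lysis is nearly complete and I find no cells, I can dilute by iron.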